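You see faint staining, and you write down the wrong receptor variant. It's easily done with MEM154, an antibody that binds strongly to the V form of CD16A on donor immune cells. Engineered cells can carry V and still look nearly negative, probably because they have much less receptor on their surface.

Notice that the donor control works beautifully throughout. A strong positive tells you that a test detects strong positives, and leaves open what happens to weak ones. Now take that thought to the centrifuge.

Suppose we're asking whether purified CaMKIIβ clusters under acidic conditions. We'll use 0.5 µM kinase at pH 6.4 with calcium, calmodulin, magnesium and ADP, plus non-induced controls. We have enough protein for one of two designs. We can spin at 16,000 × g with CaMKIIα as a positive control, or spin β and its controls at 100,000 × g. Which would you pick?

The first sounds more careful, doesn't it? But α is our donor cell, and β is our engineered line. We'd see α come down, see β stay up, and confidently announce that β doesn't cluster. With the receptor, you escape by sequencing. No sequence will tell us whether clustering has occurred, so we need a more sensitive separation.

Pick the second. Induced β clusters mostly evade 16,000 × g, probably because they're smaller or less dense, whereas 100,000 × g detects them. Pre-clear your stock at that higher force for forty-five minutes at four degrees. Induce for five minutes at room temperature, then spin at 100,000 × g for thirty minutes, again at four degrees. Might some free holoenzyme pellet too? Yes, so measure the pelleted fraction in your non-induced tubes and look for the increase above it.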